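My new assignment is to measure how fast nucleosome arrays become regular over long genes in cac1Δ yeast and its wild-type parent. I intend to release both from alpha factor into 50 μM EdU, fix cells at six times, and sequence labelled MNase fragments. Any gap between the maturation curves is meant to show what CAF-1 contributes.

That gap could also come from my label. Even where the parent copes, EdU may switch on the mutant's checkpoint and seriously disturb replication. So I need four trial releases first, covering each strain with and without 50 μM EdU. I'll track DNA content on the cytometer and, if possible, Rad53 phosphorylation by blot. Normal results throughout will clear the experiment. An equal mutant delay without EdU will send me back to the strain or arrest. If labelling troubles either strain, I'll retest with less exposure or use isotopes for both.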